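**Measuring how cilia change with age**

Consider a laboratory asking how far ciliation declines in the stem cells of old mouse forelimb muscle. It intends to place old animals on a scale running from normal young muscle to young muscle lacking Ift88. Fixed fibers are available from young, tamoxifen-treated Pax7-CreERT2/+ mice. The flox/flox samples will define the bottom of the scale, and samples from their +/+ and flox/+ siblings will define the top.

Only the +/+ animals should define the top. Adult muscle stem cells that lose one Ift88 allele can have fewer cilia and regenerate muscle less well. Their ciliation may even approach that of old mice, in which roughly a third of these cells are ciliated. Including them makes the young reference look old and understates the effects of both aging and knockout.

To build the scale, stain uninjured fibers for PAX7, FOP and detyrosinated tubulin. Require a tubulin-positive shaft, because the FOP-positive base persists without a cilium. Calculate the percentage of ciliated stem cells for each animal, sampling about 20 fibers from at least four mice in every group.

Then place the heterozygotes on the scale as a separate group, using h = (wild type − heterozygote)/(wild type − knockout). Had they supplied a fraction p of the reference, the scale would have shrunk to (1 − ph) of its proper length.

Evidence for this dosage effect is sparse, and its extension to forelimb muscle is plausible but unconfirmed. Estimating h provides a local check.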